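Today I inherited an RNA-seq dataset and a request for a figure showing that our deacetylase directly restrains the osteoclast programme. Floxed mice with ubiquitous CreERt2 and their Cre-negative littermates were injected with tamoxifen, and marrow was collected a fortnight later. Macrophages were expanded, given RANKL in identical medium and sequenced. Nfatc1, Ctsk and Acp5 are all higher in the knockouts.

That fortnight between injection and harvest matters, because these precursors spent it inside a mutant animal. Priming or enrichment there could explain the whole signature, however uniform the medium, so I cannot present it as cell-intrinsic.

I need macrophages from uninjected mice of both genotypes, each divided between vehicle and 4-hydroxytamoxifen before RANKL. After confirming protein loss, I will estimate the genotype-by-treatment interaction, paired by donor. If the signature returns, an intrinsic role gains support. If it is convincingly absent, I will favour action in other cells.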